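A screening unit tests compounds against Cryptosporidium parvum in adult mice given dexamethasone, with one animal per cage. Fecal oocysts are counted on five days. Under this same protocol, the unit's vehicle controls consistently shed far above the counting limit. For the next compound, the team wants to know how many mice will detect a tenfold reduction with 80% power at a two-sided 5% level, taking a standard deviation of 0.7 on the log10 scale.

Start from controls housed exactly as the new animals will be. Isolation can weaken this infection until many controls barely shed, which would call for groups of four. Here, controls already shed reliably alone, so the ordinary calculation applies.

Parasites multiply, so differences between animals tend to be proportional. Summarize each mouse as y = log10(mean count + 1), retaining zeros. At high counts, a tenfold reduction shifts y by about δ = 1.

With m mice per cage and within-cage correlation ρ, the mean of n mice has variance (σ²/n)[1 + (m − 1)ρ]. Since m = 1, the bracket equals one, and the difference between two arms has variance 2σ²/n.

For the stated power, δ must equal 1.96 + 0.84 standard errors. Rearranging gives:

n = 2(2.8)²σ²/δ² = 2 × 7.84 × 0.49 ≈ 7.7.

Allowing for the t distribution brings this to nine mice per arm. Keep the single cages, randomize individuals from one shipment, confirm that controls shed as usual, and compare y with a two-sample t test.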